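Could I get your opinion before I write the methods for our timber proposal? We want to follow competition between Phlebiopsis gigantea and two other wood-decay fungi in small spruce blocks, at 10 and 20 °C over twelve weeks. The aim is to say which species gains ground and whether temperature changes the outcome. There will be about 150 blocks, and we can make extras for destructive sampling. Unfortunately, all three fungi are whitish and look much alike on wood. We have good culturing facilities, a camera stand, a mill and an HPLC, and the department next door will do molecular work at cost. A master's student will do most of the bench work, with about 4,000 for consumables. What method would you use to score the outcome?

I would split the blocks, reisolate from mapped positions and score the proportion held by each species. That measures living territory, which is what gaining ground means, and suits your facilities and budget. Fungi that look alike on wood can often be separated on agar.

For the methods, I would propose the following:

- Precolonise sterile blocks, about 2 cm per side, for four to six weeks, then join them in pairs with cut ends touching, keeping moisture equal across temperatures.
- Run three pairings at two temperatures, harvesting at 4, 8 and 12 weeks with six replicates. That is 108 pairs, or 216 blocks, so use your extras and add some for self-pairings and checks of starting colonisation. If that is too many, drop the pairing without Phlebiopsis.
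- Split each block with a sterile chisel and plate four interior chips, at set distances from the contact face, on 2% malt agar. Incubate at 20 °C for one to two weeks.
- Identify outgrowth against reference cultures by morphology and microscopy, and have next door confirm about 50 isolates, plus doubtful ones, by ITS sequencing.
- Analyse occupancy with a binomial mixed model, with pair as a random effect, testing temperature, time and their interaction. Use more than one incubator per temperature if possible.

Pilot the identification first with coded single-species and mixed chips. Phlebiopsis produces abundant arthroconidia, which help you recognise it but spread easily, so sterilise tools between cuts.

If the cultures are indistinguishable, or one consistently masks another, switch to species-specific qPCR on milled slices. It detects mixtures better, but also counts dead mycelium and needs calibration for each species. Freezing the spare half of every block keeps that option open, and I would reserve about half the budget for molecular work, subject to a quote.

Photographs are useful only as a record, and ergosterol by HPLC gives total fungal biomass without telling you whose it is.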